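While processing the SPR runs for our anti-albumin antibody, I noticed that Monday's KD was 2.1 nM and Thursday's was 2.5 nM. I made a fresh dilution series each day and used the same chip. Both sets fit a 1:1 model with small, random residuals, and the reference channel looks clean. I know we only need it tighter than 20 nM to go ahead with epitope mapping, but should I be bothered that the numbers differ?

No, 2.1 and 2.5 nM are in good agreement. A difference of about 20% is ordinary for SPR runs on different days with fresh dilutions, since any small error in analyte concentration carries straight through to the fitted on-rate and KD. Your fits and reference channel give no reason to look further.

Both values are at least eight times tighter than your 20 nM cutoff, so you don't need another run to make this decision. Record the KD as about 2.3 nM, list both measurements, and go ahead with the epitope mapping.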